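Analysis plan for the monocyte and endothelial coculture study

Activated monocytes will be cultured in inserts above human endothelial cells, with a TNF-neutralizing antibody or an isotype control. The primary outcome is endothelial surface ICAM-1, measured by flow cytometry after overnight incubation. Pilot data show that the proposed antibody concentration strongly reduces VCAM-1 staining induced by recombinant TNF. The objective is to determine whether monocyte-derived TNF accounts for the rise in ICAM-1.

Neutralization will be qualified on ICAM-1, because free TNF too scarce to maintain VCAM-1 could still saturate a more sensitive protein. We will first obtain overnight TNF dose-response curves for both, extending to baseline. Antibody will then be titrated against a challenge that maximizes ICAM-1 and covers plausible coculture exposure. We will adopt a nontoxic concentration that restores near-resting ICAM-1 and repeat this control in every run. Unchanged coculture staining will count as evidence against a requirement for soluble TNF only when that control passes. Otherwise, it will be reported as inconclusive.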